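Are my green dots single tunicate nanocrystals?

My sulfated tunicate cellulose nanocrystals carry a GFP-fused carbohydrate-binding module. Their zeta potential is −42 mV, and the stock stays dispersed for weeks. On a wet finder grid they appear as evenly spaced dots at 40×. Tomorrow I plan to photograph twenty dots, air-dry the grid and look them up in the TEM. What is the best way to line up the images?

Most people would add fiducial beads, but beads cannot correct for crystals moving independently as the grid dries. Even well-charged crystals shift and clump then, and drying beforehand dims GFP.

Hold them in gelatin, which preserves fluorescence and TEM visibility. Combine 0.002 mg/mL crystals 1:1 by mass with 2% gelatin, heat at 45 °C for 15 minutes, and cool to room temperature. Apply 5 µL to a fresh grid, blot after 2 minutes, and photograph promptly. Once it is dry, take it to TEM unwashed and unstained. Small movements remain possible, so verify each dot against its neighbors.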